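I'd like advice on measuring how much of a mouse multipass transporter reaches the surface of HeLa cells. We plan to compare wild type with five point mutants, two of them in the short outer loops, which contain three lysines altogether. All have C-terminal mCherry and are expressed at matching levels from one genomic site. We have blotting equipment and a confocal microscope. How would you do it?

Most people would worry first about unequal expression, but your matched lines take care of that. I am more interested in how little of the protein is presented to a reagent outside the cell. When detection rests on very few sites, anything obscuring them makes an abundant molecule seem rare. Huntingtin clumps, for instance, can look hollow with one antibody and solid with another, probably because the first one's site is less available inside.

Standard surface biotinylation would rest on your three lysines. It largely misses mouse TMC1 at the plasma membrane, probably through poor lysine access, even though human TMC1 labels well. For your transporter this is only a suspicion, but a loop mutation that hid a lysine could pass for a trafficking defect.

Model all six constructs, and disregard lysines that are buried, salt-bridged or close to the bilayer. Biotinylation is suitable if exposed ones remain undisturbed and a version known to reach the surface labels well above an ER-retained one. If either test fails, coexpress EGFP-CAAX and measure thresholded Manders overlap with mCherry in blindly selected cells, including both controls. Confirm large differences by blotting isolated plasma membranes, with Na/K-ATPase for normalisation and an ER marker for contamination.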